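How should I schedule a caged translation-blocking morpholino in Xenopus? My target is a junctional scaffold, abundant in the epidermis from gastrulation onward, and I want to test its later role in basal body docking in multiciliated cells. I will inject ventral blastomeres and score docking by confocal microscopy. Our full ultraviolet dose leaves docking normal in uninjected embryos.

Light damage is the usual concern, but your uninjected embryos answer that. I would look instead at the fact that you are shutting off production of something already plentiful. Such a block bites only as the existing pool turns over. If you illuminate just before docking, scaffold already at the junctions may carry the cells through, and you would wrongly call it dispensable.

Caged morpholinos can need nearly a day's head start. With polarity proteins in zebrafish photoreceptors, differentiation at about 52 hours post fertilization calls for light at about 30, and a ten-hour lead does little or nothing, probably because old protein persists.

For frogs this is only a suspicion, since the protein and rearing temperature differ. Convert your stages to hours and try leads of roughly 10, 16 and 22 hours, as far as the embryos' age allows. Keep injected siblings in the dark alongside. Stain each group for the scaffold when docking begins, and use the latest exposure that depletes it while leaving the epidermis intact.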